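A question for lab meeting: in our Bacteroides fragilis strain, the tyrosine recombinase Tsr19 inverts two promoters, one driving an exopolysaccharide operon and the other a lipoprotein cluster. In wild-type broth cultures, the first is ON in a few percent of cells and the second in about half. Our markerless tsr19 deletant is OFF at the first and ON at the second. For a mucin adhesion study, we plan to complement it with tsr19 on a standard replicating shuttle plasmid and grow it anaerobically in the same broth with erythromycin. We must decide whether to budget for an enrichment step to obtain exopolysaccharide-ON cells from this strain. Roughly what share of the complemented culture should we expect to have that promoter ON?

The deletant is locked OFF at the exopolysaccharide promoter, so every ON cell must arise after Tsr19 is restored. Its starting orientation should not matter for long if inversion is frequent, because selecting a transconjugant and growing a culture takes dozens of generations.

The tempting forecast is the wild-type few percent. That requires either restoring the native amount of enzyme or having a ratio that is insensitive to it. A replicating shuttle plasmid carries the gene in multiple copies and outside its normal chromosomal setting, so I expect more Tsr19 than the wild type makes.

What extra enzyme does depends on why ON cells are normally rare. Inversion between inverted repeats is reversible and leaves nearly equivalent DNA, so rapid flipping tends towards an even mixture unless site architecture or an accessory factor favours one direction. The lipoprotein promoter, at about half, fits an enzyme without a strong inherent preference. The exopolysaccharide switch could then sit low because it flips slowly while ON cells pay for making polymer and are outgrown. Faster flipping would overwhelm that selection and pull the share upwards.

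The alternative is a directional bias built into the first site, in which case more enzyme would simply reach the same few percent sooner. The facts given do not exclude this, and it is the main risk to my forecast. Still, it requires an asymmetry strong enough to persist with excess recombinase, whereas a cost of polymer production is readily expected.

Erythromycin maintains the plasmid, and hence the raised dosage, but I see no reason for it to favour an orientation in resistant cells. The broth and anaerobic conditions are unchanged. Heavily coated cells may pellet poorly, which could lower a measured share without lowering the real one.

I would expect roughly 40 percent ON, well above wild type, and would not budget for enrichment. Before the adhesion work, I would measure orientation once by quantitative PCR on uncentrifuged culture. I am moderately confident of a share in the tens of percent, and less sure of the exact figure.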